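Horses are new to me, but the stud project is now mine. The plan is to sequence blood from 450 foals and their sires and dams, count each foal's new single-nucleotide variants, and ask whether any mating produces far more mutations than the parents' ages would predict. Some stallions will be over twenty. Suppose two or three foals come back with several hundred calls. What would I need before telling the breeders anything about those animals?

Ranking the filtered counts won't be enough, because it assumes that a parent's blood shows the genotype that parent inherited. In human trios, when most of a parent's blood cells lose the transmitted allele across a region, variants the child inherited look new. Hundreds of false calls result, even after standard filtering. That is established in human rare disease families and untested in horses, so I'll run the check without assuming how many outliers it will explain.

First I'll regress counts on sire age and dam age, using a negative binomial model with an identity link. I'll flag high outliers by testing studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N. For 450 trios, that means 447 degrees of freedom and a threshold of about 0.00011.

Next comes the part that matters most. I'll plot each flagged foal's calls by position and look for a cluster on one chromosome. Within any cluster, I'll calculate each parent's ratio of heterozygous to homozygous genotypes. I'm looking for a drop in one parent, along with low-level alternate reads in that parent at the called sites. This works for either a deletion or copy-neutral loss of heterozygosity. Where the cluster and the loss coincide, the calls are probably inherited and the trio comes out.

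For the remaining outliers, I'll inspect reads and data quality before interpreting phasing, allele fractions or mutational signatures. Then I'll refit without the artifactual and poor-quality trios, since they distort the model and can hide a few real outliers.

If the breeders need an affected trio kept, I'll check that the clustered calls are inherited, using another tissue from that parent or allele frequencies in the breed. Masking the region and recounting would then be the first thing to try. Otherwise it stays out, and I'll report as hypermutated only the foals with sound data that exceed the refitted threshold.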